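It is easy to write off a drug carrier that actually works. When tiny batches of cell-derived vesicles are loaded with fluorescent cargo and spun to remove the excess, nearly all their signal can vanish. The probable reason is that few vesicles are recovered, although cargo may also leak.

Root bacteria can be misjudged too. Clumping strains build thick coats on seedlings, but the rinse before counting tears much of that growth away, so excellent colonizers look ordinary. In each case, a step intended to remove a nuisance also takes some of what was to be measured.

Now consider a job in veterinary chemistry.

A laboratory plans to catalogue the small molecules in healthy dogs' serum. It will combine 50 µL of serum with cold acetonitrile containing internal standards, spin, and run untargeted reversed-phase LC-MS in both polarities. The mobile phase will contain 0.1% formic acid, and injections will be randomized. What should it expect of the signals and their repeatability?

This plan also has a tidying step, and such steps carry off whatever is attached to the waste. Precipitation stands in for the rinse, and greasy metabolites held by carrier proteins probably go the way of the bacterial clumps. Expect weaker, more variable signals than the serum could give, and a catalogue that may underrate those compounds. The standards could look fine, having had no time to bind.

Vesicle researchers can skip their cleanup, but here the protein has to go. What helps is bringing the serum to 1% formic acid first, which raises signal in both polarities and improves repeatability mainly in positive mode. That dose is an empirical finding, and less falls short. Neither an acidic mobile phase nor acid in the finished extract substitutes for it. Add 5.6 µL of 10% formic acid, vortex, and only then add 220 µL of cold acetonitrile.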